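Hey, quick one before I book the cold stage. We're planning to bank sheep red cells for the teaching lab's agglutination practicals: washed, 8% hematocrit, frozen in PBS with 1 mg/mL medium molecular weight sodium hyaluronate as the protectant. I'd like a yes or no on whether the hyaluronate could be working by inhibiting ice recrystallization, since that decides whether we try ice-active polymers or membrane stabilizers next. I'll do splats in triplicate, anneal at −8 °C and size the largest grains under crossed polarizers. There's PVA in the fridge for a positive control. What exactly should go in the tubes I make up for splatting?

The decision depends on whether hyaluronate slows ice growth in the frozen cell suspension, whereas a usual splat tests polymer in buffer alone. Using PBS takes care of the familiar false positive in pure water, because salt keeps liquid between the grains at −8 °C. PVA will show that the assay can detect inhibition. Neither tells me whether leaving out the cells changes the answer.

Could it? I would expect little activity from 1 mg/mL hyaluronate alone. But at −8 °C, more than nine tenths of the water in PBS is ice, so the polymer becomes over ten times more concentrated in the remaining channels. Cells starting at 8% hematocrit will crowd those same channels, even after shrinking. Hyaluronate can aggregate red cells by depletion, and packed cells in concentrated polymer could plausibly obstruct water transport and boundary movement where neither does much separately. I am not sure that this happens, but if it does, a cell-free splat would give a clean negative and wrongly send the project toward membrane stabilizers.

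I would therefore make five tubes in the same PBS: buffer alone, 1 mg/mL hyaluronate, washed sheep cells at 8% hematocrit, those cells at 8% with 1 mg/mL hyaluronate, and PVA at about 1 mg/mL. Use the banking lot of hyaluronate, resuspend gently just before each drop, and anneal all triplicates for the same time, say 30 minutes.

The deciding comparison is cells with hyaluronate against cells alone. Clearly smaller grains mean yes, it could be working through recrystallization inhibition, even if hyaluronate alone looks inactive. If that pair matches and PVA works, the answer is probably no, and I would try membrane stabilizers next.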